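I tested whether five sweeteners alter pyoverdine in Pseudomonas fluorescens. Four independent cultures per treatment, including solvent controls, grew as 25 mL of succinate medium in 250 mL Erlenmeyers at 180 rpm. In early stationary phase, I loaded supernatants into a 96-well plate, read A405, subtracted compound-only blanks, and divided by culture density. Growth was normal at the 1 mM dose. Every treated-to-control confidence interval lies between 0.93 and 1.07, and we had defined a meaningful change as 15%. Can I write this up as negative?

Yes. A negative pyoverdine screen needs a second look when the bacteria were grown in microplate wells. Oxygen can be scarce there, which may suppress production in the controls and conceal an inhibitor. The remedy in that case is to regrow the cultures in shaken flasks holding little liquid.

Your cultures already grew that way, at 25 mL in 250 mL. The plate only held supernatant for reading, after the pigment had been made, so it could not have restricted production. There is no reason to add another vessel comparison.

Go ahead with the ordinary analysis. For each sweetener, give the ratio of normalized treated signal to normalized control signal, along with its confidence interval. All your intervals fall inside your chosen margin of 0.85 to 1.15, so they exclude the change you cared about.

State that none of the five substantially altered pyoverdine production at 1 mM in this strain, in shaken succinate flask cultures sampled in early stationary phase. Include the fill volume, shaking speed, and temperature in your methods.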